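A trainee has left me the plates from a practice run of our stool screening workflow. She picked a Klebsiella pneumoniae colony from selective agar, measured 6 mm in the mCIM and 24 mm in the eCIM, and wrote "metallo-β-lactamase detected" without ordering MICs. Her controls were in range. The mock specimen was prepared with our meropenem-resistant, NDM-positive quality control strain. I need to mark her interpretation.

With an unknown screening colony, I would want MICs, gene results and, if those disagreed with the disks, a relebactam test. Weak serine activity can destroy meropenem when cells are crowded, and EDTA toxicity possibly supplies the apparent inhibition. But her colony came from our control strain, whose resistance and NDM gene are already established, so nothing is left to resolve. Her mCIM is positive and EDTA adds 18 mm, comfortably beyond the required 5 mm. I am marking the interpretation correct and requesting no extra work.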